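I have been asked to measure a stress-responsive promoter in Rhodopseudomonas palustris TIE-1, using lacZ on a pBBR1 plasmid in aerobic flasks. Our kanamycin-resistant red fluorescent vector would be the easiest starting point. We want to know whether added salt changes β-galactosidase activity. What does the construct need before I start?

It needs to stay in the cells. In aerobic CGA009, kanamycin maintains pBBR1-mRFP but leaves pBBR1-lacZ below one copy per chromosome, while gentamicin at 300 µg/mL maintains both. That advantage may not extend to TIE-1, so I'll start with a gentamicin marker and check. Neither quick arrest of wild type nor a good red reporter can vouch for my construct. I'll grow three independent transformants through the full experiment, then measure activity and, by qPCR, marker copies per chromosomal dxs. I'll proceed if all give several copies and consistent signal.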